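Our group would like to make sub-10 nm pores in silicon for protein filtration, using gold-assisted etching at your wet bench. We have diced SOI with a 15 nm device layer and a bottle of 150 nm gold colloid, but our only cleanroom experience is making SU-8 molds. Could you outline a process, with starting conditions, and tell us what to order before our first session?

I'd test pore formation on solid chips first. Gold normally etches holes about its own size, but on SOI this thin, etching can self-limit and leave much smaller pores. Your 150 nm colloid should therefore work, provided you keep the peroxide very low. Otherwise, even in HF-rich baths, large particles can travel sideways above the buried oxide and cut slits.

Order 40 nm citrate gold as a backup, 49% HF, 30% peroxide, iodide gold etchant, PTFE beakers, micropipettes and plastic tweezers, checking facility stocks first. Book HF training now, because even small exposures can be fatal and initially painless. You need the hood, face shield, apron, HF-rated gloves, calcium gluconate gel, HF waste container and a trained partner. Any exposure needs immediate rinsing, gel and emergency care.

Clean the chips in oxygen plasma, spin on colloid at 2,000 rpm, and confirm isolated particles by SEM. Start with freshly mixed water, HF and peroxide at 160:320:1 by volume (about 20 mM peroxide). Use a 10 to 20 µL drop per chip at room temperature for 60 seconds, including a gold-free control. Rinse and dry gently, since HF undercuts the buried oxide. Image before and after stripping any remaining gold, which hides the pores. If you see slits, halve the peroxide at the same HF concentration, since the threshold may differ for your wafers. Final sizing needs TEM.

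Filters also need backside windows, ideally under 50 µm wide, so ask staff about deep reactive ion etching and oxide release. If you mainly need filtration results soon, buy commercial nanoporous membranes.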